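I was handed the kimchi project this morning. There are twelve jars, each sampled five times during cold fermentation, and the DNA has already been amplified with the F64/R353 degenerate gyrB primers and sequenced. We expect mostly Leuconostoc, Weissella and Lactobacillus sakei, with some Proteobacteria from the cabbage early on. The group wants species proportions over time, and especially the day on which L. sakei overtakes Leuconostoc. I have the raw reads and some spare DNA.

That crossover depends on what I count. These primers also amplify the paralogue parE, which makes up around 60–90% of Leuconostocaceae reads but only 30% of L. sakei reads. Keeping just gyrB would shrink Leuconostoc 2.5- to 10-fold and L. sakei only 1.4-fold, so I could call the takeover too early.

I therefore need a reference containing both genes from several genomes per species, trimmed to the amplicon and labelled. I will assign against both together, with cutoffs drawn from distances within and between species.

Each proportion will be the species' gyrB plus parE reads over all gyrB plus parE reads in that sample, without halving. Any lineage counts will stay separate by gene.

Those shares may differ in our kimchi, so I will calculate parE / (gyrB + parE) per species and sample, and follow up big swings. Even summed counts are semiquantitative and can understate Leuconostoc. Before naming a day, I will run a mock community and 16S on the samples around the crossover.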